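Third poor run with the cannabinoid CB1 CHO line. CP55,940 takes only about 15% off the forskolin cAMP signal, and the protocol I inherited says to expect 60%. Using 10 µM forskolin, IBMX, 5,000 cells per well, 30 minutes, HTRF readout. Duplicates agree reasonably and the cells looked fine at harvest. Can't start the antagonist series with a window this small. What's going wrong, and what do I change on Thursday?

My best bet is too much cAMP. Forskolin at 10 µM plus IBMX can overwhelm Gi inhibition and push HTRF onto the flat end of its curve. Before Thursday, check your old runs against the cAMP standards and calculate inhibition from concentrations, since raw ratios can understate it.

In order of likelihood, I'd address these:

- The assay is overdriven. Cross 0.3, 1, 3 and 10 µM forskolin with 1,000, 2,500 and 5,000 cells, with and without 1 µM CP55,940. Keep 30 minutes and use 100 µM IBMX. Pick the biggest window within the steep part of the standard curve.
- The agonist is being lost. CP55,940 sticks to plastic, so dilute fresh stock in low-binding tubes with 0.1% fatty-acid-free BSA. Compare it with your old preparation and another agonist, such as WIN55,212-2.
- The cells have lost CB1, which can happen while they look healthy. Suspect this if both agonists stay weak at low forskolin. Thaw an early passage now as a fallback and keep it under selection.

Wash off serum before the assay, because it can contain endocannabinoids. Once you have around 50% inhibition, run a full CP55,940 curve and use its EC80 for the antagonist series.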